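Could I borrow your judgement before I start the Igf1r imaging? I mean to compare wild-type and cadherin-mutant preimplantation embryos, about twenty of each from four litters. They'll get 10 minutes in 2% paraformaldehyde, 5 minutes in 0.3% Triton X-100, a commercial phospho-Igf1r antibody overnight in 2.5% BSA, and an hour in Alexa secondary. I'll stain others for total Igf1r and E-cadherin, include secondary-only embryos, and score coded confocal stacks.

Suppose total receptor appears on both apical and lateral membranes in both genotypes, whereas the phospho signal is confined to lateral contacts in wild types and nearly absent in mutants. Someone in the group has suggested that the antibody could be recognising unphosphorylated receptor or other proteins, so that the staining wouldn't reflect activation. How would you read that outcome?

Let's imagine that we reached the wrong conclusion despite blank secondary-only embryos. Those controls say nothing about what the primary antibody binds, so your colleague has picked the right step to question.

If it recognised unphosphorylated Igf1r appreciably, we should see it wherever the receptor is, including apical membranes and mutant embryos. We see almost nothing in either place, although total receptor is present. Poor access is also an unlikely explanation, since the apical surface is the easiest to reach and the total-receptor antibody reaches lateral membranes in both genotypes. The pattern itself therefore argues strongly against binding to inactive receptor.

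Other proteins need a little more thought. General stickiness should look similar in both genotypes. To mislead us, an unrelated protein would have to supply most of the signal, sit only at contacts and disappear or lose its epitope in mutants. A junctional phosphoprotein could do that, so we cannot exclude it, but it requires dominant cross-reactivity when the intended receptor is demonstrably in the right place. The most credible contributor is the insulin receptor, whose activation-loop phosphosite is essentially identical. If our antibody targets that site, some signal may come from insulin or hybrid receptors. That would broaden the receptor assignment while still indicating activation at contacts.

We would read the outcome as good evidence that Igf1r is activated at lateral contacts and that this depends on normal cadherin function, with receptor still reaching the membrane in mutants. It would not establish direct binding between the two proteins. We can go ahead with the imaging, adding a few wild types treated briefly with an Igf1r kinase inhibitor, which should remove the phospho signal while sparing total receptor. Since many such inhibitors also block the insulin receptor, an exclusive assignment to Igf1r would need receptor-depleted embryos.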